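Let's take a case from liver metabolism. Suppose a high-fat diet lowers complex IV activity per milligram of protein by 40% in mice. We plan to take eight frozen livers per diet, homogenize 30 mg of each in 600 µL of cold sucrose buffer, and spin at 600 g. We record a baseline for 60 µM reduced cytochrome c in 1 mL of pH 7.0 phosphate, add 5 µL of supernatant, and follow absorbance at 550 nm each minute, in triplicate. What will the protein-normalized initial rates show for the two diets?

We will see protein-normalized initial rates about 40% lower in the high-fat group, or roughly 0.6 times the control value, with some scatter among animals.

Complex IV oxidizes reduced cytochrome c, so absorbance at 550 nm falls at a rate proportional to the amount of active enzyme. The 600 g spin removes nuclei and debris while leaving most mitochondria in the supernatant, and freezing followed by dilution into phosphate buffer helps the substrate reach the enzyme.

Because the extract is crude, we might wonder whether something else in it oxidizes cytochrome c. To shrink the apparent 40% drop to 30%, such a reaction would have to supply a quarter of the control rate. That is implausible here. Liver is rich in complex IV, which is by far its dominant route for oxidizing added cytochrome c, and we dilute the extract about 200-fold, leaving little peroxide or other oxidant against 60 nmol of substrate. Our baseline accounts for spontaneous oxidation. Any remaining background should be a few percent at most, too little to alter the comparison.

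We take the slope from the earliest readings, since the trace flattens as substrate is consumed, subtract the baseline, and divide by the protein added. Averaging the triplicates gives us eight independent values per diet, which should comfortably reveal a decrease of this size given ordinary variation among mice.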